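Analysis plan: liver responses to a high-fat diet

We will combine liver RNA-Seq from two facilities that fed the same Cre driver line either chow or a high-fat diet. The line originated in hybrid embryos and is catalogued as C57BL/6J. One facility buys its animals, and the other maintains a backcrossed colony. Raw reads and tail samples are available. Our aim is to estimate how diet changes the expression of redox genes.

The customary approach assigns everyone the catalogue background, including its Nnt deletion, which can misclassify a whole facility's mice. Lines with mixed founders can retain intact Nnt despite reputable sourcing or backcrossing, as Jackson-derived K18-hACE2 can. We will therefore genotype each animal before pooling.

Using a full-length transcript, we will count raw read pairs with exact 31-base matches to retained exon 2 and to exon 9, after verifying that the latter lies within the deletion. Clear support for both will identify a carrier. Ample exon 2 with no exon 9 will indicate homozygous deletion, provided that half the exon 2 count, multiplied by the exon 9 to exon 2 ratio in comparable carriers, comfortably exceeds five. Tail PCR for both alleles will resolve zygosity and uncertain calls.

We will then cross-tabulate genotype with facility and diet. It will enter the model where it varies independently, and otherwise we will report confounding. Associations will not be attributed to Nnt alone, because other inherited variants may accompany it.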